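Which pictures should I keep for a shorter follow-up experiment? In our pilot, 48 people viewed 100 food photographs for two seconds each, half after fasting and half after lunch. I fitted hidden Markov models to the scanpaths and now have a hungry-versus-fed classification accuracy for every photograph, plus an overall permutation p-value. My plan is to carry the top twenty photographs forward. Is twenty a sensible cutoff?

Models fitted to short scanpaths depend partly on their random initialization. Your top twenty may therefore change with the seed, and so may the significance of the average across all 100 photographs. Your p-value is silent on this, since every permutation used identical fits. Before choosing a cutoff, find out whether there is a stable effect to follow up.

Write down at least ten seeds. Under each, fit all the models again, cross-validate every photograph, and redo the classification for around 2,000 shuffles of hunger status among people. Use few features, and keep preprocessing inside the training folds. Shuffled accuracy should sit near 50%, and a large excess calls for a search for leakage.

Report each seed's mean, median, shuffled baseline and p-value. If significance holds for only some, plan the follow-up knowing that the pilot is fragile. Then see whether the same photographs rank highly throughout. Never score a photograph by its best seed, which can make chance performance look useful. Even a stable shortlist still needs confirming in new participants.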